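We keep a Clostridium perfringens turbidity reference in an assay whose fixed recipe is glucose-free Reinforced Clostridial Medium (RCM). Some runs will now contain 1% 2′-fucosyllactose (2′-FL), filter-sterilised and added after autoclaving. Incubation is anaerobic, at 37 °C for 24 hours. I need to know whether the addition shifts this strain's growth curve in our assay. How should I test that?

Heat damage to the sugar is a common concern, but yours bypasses the autoclave. More interesting is that you would be judging a response against only one background, which can leave a real capability invisible. C. perfringens may show no response to 2′-FL in RCM although it consumes it in yeast-Casitone medium, and the reason isn't known. Anyone classifying strains would need a second medium and a measure of sugar loss.

That becomes an error only when the result is extended beyond the broth tested. Your recipe is fixed, so even if RCM masks use, an unchanged curve answers your question correctly.

Run replicate RCM cultures with and without 2′-FL for your 24 hours, matching inocula and volumes. Compare the areas under the blank-corrected curves against replicate variation, and report the difference as the effect on growth in this assay.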